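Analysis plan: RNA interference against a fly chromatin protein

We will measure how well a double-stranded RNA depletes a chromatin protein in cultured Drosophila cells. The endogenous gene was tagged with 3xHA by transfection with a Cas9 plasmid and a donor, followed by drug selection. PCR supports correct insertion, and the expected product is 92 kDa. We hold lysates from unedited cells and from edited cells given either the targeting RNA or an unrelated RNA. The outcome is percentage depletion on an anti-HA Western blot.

Band identity will be settled before any depletion is calculated. We will first read the plasmid map. If Cas9 carries no HA, unedited cells will suffice as the negative control. Otherwise, the full procedure below applies.

Tagged Cas9 can remain expressed after selection. In malaria parasites, 3xHA-Cas9 runs near 168 kDa and can yield a presumed fragment near 95 kDa. Unedited cells lack both, making both look specific. An unresolved fragment as bright as our target would make complete depletion read as 50%. Support for this fragment is thin, and we will determine for ourselves whether fly cells produce one.

The essential control will be cells expressing the same Cas9 with no other HA-tagged protein, prepared by omitting the donor. It will be accepted only if anti-HA detects full-length Cas9, since cells that have lost the enzyme cannot reveal its fragments.

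Each gel will carry equal protein from that control, unedited cells and both RNA treatments, harvested at similar densities. We will extend the run to resolve the 90 to 100 kDa region and record the entire membrane without saturation.

A band will qualify as the target if it is present in edited cells and missing from both negative controls. A fall with the targeting RNA will support the assignment. Bands shared with the Cas9 control and unaffected by treatment will be classed as probably Cas9-derived and excluded.

Ambiguous cases will prompt an anti-Cas9 blot and PCR for retained plasmid, bearing in mind that the antibody may not recognise a fragment. If the signals cannot be separated, we will withhold the estimate until we have a target-specific antibody, a different tag or a verified Cas9-free clone.

Finally, depletion will be calculated as 100 × (1 − T/U), where T and U are the background-subtracted, loading-normalised target signals after targeting and unrelated RNA, respectively.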